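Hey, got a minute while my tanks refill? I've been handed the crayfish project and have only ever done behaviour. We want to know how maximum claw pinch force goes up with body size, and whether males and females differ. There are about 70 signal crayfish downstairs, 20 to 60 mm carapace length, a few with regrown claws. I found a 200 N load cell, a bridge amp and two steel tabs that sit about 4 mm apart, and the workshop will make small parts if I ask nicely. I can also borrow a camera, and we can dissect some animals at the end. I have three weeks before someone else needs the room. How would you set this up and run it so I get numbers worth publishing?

I'd use that load cell, with the workshop making the tabs adjustable, since a fixed 4 mm opens small claws much wider. Keep opening angle constant and contact halfway along the dactyl, checked on video. Spend week one building, piloting and calibrating with weights hung at the contact point. The strongest angle may shift with size, so pilot a few openings in small, medium and large claws, and use each class's best angle if they clearly differ.

In week two, test hard-shelled animals, housed separately at one temperature. Record at 500 Hz, take five pinches per claw a few minutes apart, repeat two days later and keep the maximum. Measure carapace and claw dimensions, and analyse regrown claws separately.

In week three, dissect about 15 across sizes and sexes for lever arms, apodeme area and fibre angle. Fit log force against log carapace length, sex and their interaction, then repeat with claw size to see whether males simply have bigger claws.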